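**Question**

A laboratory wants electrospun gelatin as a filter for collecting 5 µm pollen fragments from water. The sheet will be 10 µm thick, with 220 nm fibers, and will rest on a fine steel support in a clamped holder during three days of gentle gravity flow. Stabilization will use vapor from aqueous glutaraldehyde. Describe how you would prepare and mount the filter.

**Model answer**

Bursting is the obvious risk for so thin a sheet, but the steel support will carry the modest load.

The harder problem is that the product's function depends on tiny gaps, and its stabilization exposes it to a solvent. Softened material tends to close small gaps, because doing so reduces its surface area. Here water vapor can fuse the gelatin before crosslinking is complete, giving a filter that retains particles but barely passes water. Dilute glutaraldehyde is no escape, since the sheet would not last three days.

The gelatin should be spun onto about 175 µm of polyvinylpyrrolidone (PVP) fibers, and the two layers treated together over 25% glutaraldehyde for 90 minutes, at room temperature in a fume hood. Although the PVP collapses into a film, it does not engulf the gelatin, whose fibers keep their diameter. The likely explanation is that the PVP absorbs the moisture.

The dry stack is then clamped flat in the holder, gelatin upstream, and immersed until the backing has dissolved. After a glycine quench and washing, flow and retention should be compared with those of a filter made without backing, since preserved fibers do not by themselves establish filtration performance.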